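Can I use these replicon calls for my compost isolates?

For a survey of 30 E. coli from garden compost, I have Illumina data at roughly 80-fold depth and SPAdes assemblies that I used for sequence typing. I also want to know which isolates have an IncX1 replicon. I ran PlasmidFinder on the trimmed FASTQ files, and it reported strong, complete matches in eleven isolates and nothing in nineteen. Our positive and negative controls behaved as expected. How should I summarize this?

Best answer: Most people would simply tabulate the PlasmidFinder calls, and that is right here. Extra checking is needed when negatives come from searching an assembly, since SPAdes can leave an entire plasmid out of both contigs and graph despite having its reads. Your input was the FASTQ files, which PlasmidFinder aligns directly against its database. The assembler never had a chance to remove anything from that search. Report the IncX1 replicon as detected in eleven of 30 isolates and not detected in the reads of the other nineteen.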